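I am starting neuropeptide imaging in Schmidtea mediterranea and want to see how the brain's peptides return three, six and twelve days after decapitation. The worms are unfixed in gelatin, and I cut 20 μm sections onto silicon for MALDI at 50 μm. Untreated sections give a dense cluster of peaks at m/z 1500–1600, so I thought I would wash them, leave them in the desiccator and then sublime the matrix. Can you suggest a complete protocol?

Keep the wash, but follow it with supercritical CO₂ drying. Washed planarian sections tend to crack in a desiccator or under nitrogen, enough to disrupt anatomy at your pixel size. The probable culprit is the pull of liquid surfaces in tiny pores, which reaches several atmospheres even with isopropanol. Slower evaporation does not relieve it, whereas supercritical CO₂ has no such surface. Ask your electron microscopy unit for its critical point dryer.

1. Take a reference picture of each section.
2. Wash for 10 s in ice-cold 150 mM ammonium acetate, followed immediately by 30 s in pure isopropanol.
3. Put the wet chip under about 10 ml of isopropanol in the dryer. Take the most care here, because the machine cannot repair a section that dried during transfer.
4. Run in bone-dry liquid CO₂, using a slow fill for 90 s and normal flow for another 30 s.
5. Flush out the alcohol with liquid CO₂ for 4 min.
6. Bring the chamber above 1200 psi and 31 °C, and leave it there for 4 min.
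7. Let the pressure fall slowly to 550 psi, with enough warmth to stop CO₂ condensing, and then vent. Take another picture.
8. Deposit about 0.2 mg/cm² of α-cyano-4-hydroxycinnamic acid by sublimation.
9. Help the peptides enter the matrix using a humidity chamber holding 1 ml of 5% acetic acid, at 85 °C for 225 s.

Dryers differ, so make sure the chip is covered and flush longer if any solvent lingers.

You should get fewer cracks with neuropeptides still detectable and in place, although neither the reduction nor peptide recovery has been quantified. Practice on spare worms, and inspect the paired pictures closely at the blastema, where tissue can still be lost. Check that the m/z 1500–1600 cluster has disappeared and that familiar neuropeptides overlie the ganglia seen in a nuclear-stained section. If you later add lipids or small metabolites, validate those separately, since these solvents may wash them out.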